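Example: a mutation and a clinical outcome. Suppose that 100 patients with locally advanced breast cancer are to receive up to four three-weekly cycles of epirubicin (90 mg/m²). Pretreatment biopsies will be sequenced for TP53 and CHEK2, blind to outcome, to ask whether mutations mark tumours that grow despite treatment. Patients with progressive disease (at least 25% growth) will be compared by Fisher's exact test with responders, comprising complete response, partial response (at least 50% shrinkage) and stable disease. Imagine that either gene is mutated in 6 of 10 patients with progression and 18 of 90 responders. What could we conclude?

Let's put up the table. Progression occurs in 6 of 24 patients with mutations, or 25%, against 4 of 76 without, about 5%. That gives us an odds ratio of 6 and a Fisher's p of roughly 0.01.

These response categories were built for measurable solid masses, and they rely on size changes exceeding measurement error. Do our tumours qualify? Locally advanced breast tumours are generally large and accessible, so 25% growth is usually detectable, and errors unrelated to genotype would tend to weaken the association.

Then we have stable disease counted as response. That would matter if we were asking what predicts shrinkage, but we are asking what marks growth despite treatment, so stable tumours belong in the comparison group. If some are partly resistant and enriched for mutations, including them dilutes our contrast. We should simply call that group non-progressors.

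We can conclude that mutation in TP53 or CHEK2, taken together, is associated with progression on epirubicin. With only ten progressions, the size of the effect is imprecise. Three quarters of patients with mutations did not progress, so this is no basis for withholding treatment, and we haven't shown causation, specificity to epirubicin or an effect of each gene separately.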